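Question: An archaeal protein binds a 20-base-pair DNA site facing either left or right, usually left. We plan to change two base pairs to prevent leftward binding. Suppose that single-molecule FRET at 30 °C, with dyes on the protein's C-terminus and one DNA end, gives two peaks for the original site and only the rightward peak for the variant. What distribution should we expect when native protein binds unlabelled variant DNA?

Model answer: The prediction carries a result across the removal of a label. Because extra material near a binding surface can impair some contacts and leave others alone, partly normal behaviour doesn't establish that a label is harmless. An adenosine receptor with a bulky tail tag, for example, holds antagonists normally but needs much more agonist to signal, probably because its G protein is obstructed.

Here a dye might clash only in the leftward complex. Predicting purely rightward binding would then overrate the base changes.

The leftward share is unresolved, from near zero to nearly its original majority. In dockerin–cohesin binding, a terminal dye can make a weak mutation mimic complete loss of an orientation, despite two peaks in labelled wild type. To see whether that applies here, establish an independent assay, such as footprinting shown to distinguish the directions. Test the variant complex itself with and without dyes, and take the dye-free proportions as the answer.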